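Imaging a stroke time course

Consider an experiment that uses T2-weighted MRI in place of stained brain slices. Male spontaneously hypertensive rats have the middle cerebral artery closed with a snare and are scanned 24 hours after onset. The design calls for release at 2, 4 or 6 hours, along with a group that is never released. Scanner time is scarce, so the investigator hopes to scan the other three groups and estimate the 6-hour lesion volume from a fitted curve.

The 6-hour group must be scanned. A curve that levels off at the permanent volume assumes that reopening can never make matters worse. In this model, expect release at 2 or 4 hours to match permanent occlusion, but release at 6 hours to give about 1.5 times that volume. The early plateau means only that reflow has ceased to rescue tissue. Harm can begin afterward, possibly because blood leaks through a damaged blood-brain barrier, and changing the instrument does not change that biology.

Scan late-release and permanent animals concurrently, having watched flow return at each release. On every image, subtract surviving ipsilateral area from contralateral hemisphere area. Multiply by slice thickness and sum. Report the contralateral to ipsilateral hemisphere ratio as a separate index of swelling, and expect the excess volume to persist despite the indirect calculation.

The factor of 1.5 rests on limited evidence, and laboratories disagree, so test it in a pilot. Residual edema may contribute at 24 hours, and greater lasting tissue loss is not established.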